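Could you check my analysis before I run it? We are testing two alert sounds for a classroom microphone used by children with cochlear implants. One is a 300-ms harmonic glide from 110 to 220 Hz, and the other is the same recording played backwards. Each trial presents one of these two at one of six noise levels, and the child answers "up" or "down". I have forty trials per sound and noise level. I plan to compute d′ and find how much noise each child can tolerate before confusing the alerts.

Your plan is sound. Up/down judgments go wrong when overall pitch height varies between trials, through roving or because steeper sweeps reach higher. Listeners then tend to call high sounds "up", even steep falls, and no constant bias describes their answers. That calls for an odd-one-out trial whose sweeps share one range. Your sounds always span 110–220 Hz, so overall height never changes and the ordinary analysis applies.

At each noise level, compute d′ = z(proportion of rises called "up") − z(proportion of falls called "up"), where z is the inverse normal distribution function. Add 0.5 to each response count and 1 to each total to keep the values finite. This handles a general preference for either answer.

Fit d′ against signal-to-noise ratio with a free upper plateau, because children often level off well below perfect. Report the crossing at a stated, low criterion, such as 0.77, and mark curves that never cross as unmeasurable. Children might recognize the alerts by their starting or ending pitch, which is fine for your purpose.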